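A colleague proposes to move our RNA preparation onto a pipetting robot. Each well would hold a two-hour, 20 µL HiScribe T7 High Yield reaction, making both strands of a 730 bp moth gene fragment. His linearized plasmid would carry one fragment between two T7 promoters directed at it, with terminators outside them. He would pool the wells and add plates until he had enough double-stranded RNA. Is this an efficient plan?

The robot would multiply an inefficient reaction. With this kit and volume, promoters facing away from each other, each transcribing a separate copy, make roughly three to seven times more duplex. Adding terminators to his inward-facing pair does not close that gap.

He should clone two identically oriented fragments with the outward-facing T7 promoters between them, separated by 225 bp, and terminators at both outer ends. After verifying both copies, he should linearize in the backbone, transcribe, treat with DNase, trim with RNase T1 and purify. Rebuild the plasmid before adding plates.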